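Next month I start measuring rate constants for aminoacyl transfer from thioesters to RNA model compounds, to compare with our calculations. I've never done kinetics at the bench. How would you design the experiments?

Build the design around three competing processes: aminoacyl transfer, thioester hydrolysis and product hydrolysis. Measure the two hydrolyses separately first, then fit full time courses with those constrained, since ester yield alone won't give you a transfer constant.

I'd start with uridine and one thioester, followed by proton NMR with an internal standard and a relaxation delay of five times T1. Try 20 mM uridine and 200 mM thioester in 200 mM MES, pH 6.5, at 25 °C. Use 10% D2O with water suppression to keep solvent isotope effects small. Run one overnight trial to find the timescale, then collect 15 to 20 points per run, weighted early. HPLC of cold, acid-quenched aliquots is better for scarce material or overlapping signals.

Stick to nucleosides or phosphodiesters to model RNA's 3' end. A 5'-phosphate monoester such as UMP can react much more slowly, probably because its extra charge raises the diol's pKa. This may not hold everywhere, so run one beside uridine before relying on it.

Use four or five thioester concentrations at constant ionic strength, in independent triplicates, to establish the order. Sum the 2' and 3' esters, which interconvert quickly. Check the pH after every run, as drift is an easy way to spoil one.

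Before comparing with theory, vary pH and buffer concentration, because your observed constant includes protonation equilibria and possibly buffer catalysis. Use a 1 M standard state, and put most weight on trends across substrates, since a barrier error of 1.4 kcal/mol changes the rate tenfold.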